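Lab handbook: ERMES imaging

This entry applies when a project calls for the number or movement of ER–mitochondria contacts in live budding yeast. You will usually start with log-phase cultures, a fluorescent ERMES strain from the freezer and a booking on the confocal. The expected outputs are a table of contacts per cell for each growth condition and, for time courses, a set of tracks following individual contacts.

Steps 1 and 4 matter most, because they determine what you are counting.

1. Choose Mdm12 or Mdm34, C-terminally tagged at the endogenous locus. The equivalent Mmm1 fusion produces foci detached from mitochondria and other subunits in about one in four cells. Glycerol growth, mean counts and overall colocalization can all look fine despite this.

2. Include a mitochondrial matrix marker and image the full cell depth in 0.2–0.3 µm steps. You need to see the organelle wherever a focus might be.

3. Score association in individual slices, because projections superimpose objects at different depths. Allow adjacency, since ERMES sits outside the matrix. Foci containing two labelled subunits can supply your distance cutoff.

4. If the project requires Mmm1, verify foci one by one. Keep only those at mitochondria, preferably with a second subunit, and record the fractions of foci removed and cells affected. Do not substitute brightness or persistence, as neither is a validated test. Label single-colour results "Mmm1 foci".

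5. In movies, recheck association at every time point, because foci travel with mitochondria at roughly 0.4 µm per minute. New foci must last one minute. Fusion and fission need one minute in each state and confirmation in one plane, which guards against chance overlap. Treat tracks that outlast the movie as minimum lifetimes.

6. Compare your counts with the usual five or six in glucose and nine or so in ethanol–glycerol. If they are low, check mitochondrial morphology, focus brightness and protein abundance. Loss of mitochondrial anchoring to the plasma membrane can leave about half as many foci, each brighter, with no loss of Mdm12.

7. State the limits. These expectations rest on limited W303 evidence, so measure stray frequency yourself. The cause of strays is unknown, as is whether untagged Mmm1 forms them. Colocalization proves neither bridging nor lipid transfer, and contacts made by other tethers go unseen.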